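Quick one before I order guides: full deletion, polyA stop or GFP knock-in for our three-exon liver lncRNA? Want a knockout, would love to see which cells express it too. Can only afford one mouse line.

I'd make the polyA stop and find the expressing cells by RNAscope on wild-type liver. It removes almost no DNA, so the phenotype is easier to interpret, and GFP from a typical lncRNA promoter is easily lost in liver autofluorescence.

1. Confirm the start site with liver CAGE data or 5' RACE before ordering, since an alternative promoter could bypass your stop.
2. Insert a triple polyA cassette roughly 50 to 200 bases downstream, clear of regulatory elements and overlapping genes. Test two or three guides, and use a donor without a selection marker.
3. Sequence the insert and both junctions in F1 mice, then measure exons 2 and 3 in homozygous liver. Readthrough is the main risk, so aim for at least 90% loss, and check the neighboring genes too.

GFP followed by a strong polyA is better if the transcript is abundant and you need to sort live cells. Replacing the gene from exon 1 often works, but can leave the reporter silent even with the promoter intact. Starting in exon 2 may be safer for reporting, though the retained RNA could still function. Check either against RNAscope. Full deletion wins if there are several start sites and the locus is clear of enhancers and other genes.

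If you can spare a few weeks, try the cassette in a mouse liver cell line that expresses the RNA, so you discover any leakiness before paying for your only mouse line.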